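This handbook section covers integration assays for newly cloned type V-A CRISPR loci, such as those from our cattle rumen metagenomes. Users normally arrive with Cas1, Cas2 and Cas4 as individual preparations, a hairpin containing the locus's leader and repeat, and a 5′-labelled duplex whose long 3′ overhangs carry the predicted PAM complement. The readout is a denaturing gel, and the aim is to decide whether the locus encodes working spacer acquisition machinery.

Never score a locus as inactive from an all-in-one reaction. Separately purified type V-A Cas1 can inhibit Cas4, leaving the pre-spacer untrimmed and unusable. Some type I Cas4 proteins instead require Cas1, so test both orders for every unfamiliar locus.

1. Make a buffer of 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Cas4 needs the reductant.
2. Titrate Cas4 around 5 µM against 10 nM duplex and take time points. Choose conditions that leave persistent shortened DNA. The PAM complement can stall this 3′ to 5′ exonuclease, but overdigestion remains possible. Aim for 27–29 nucleotides overall with overhangs of 4–6, since overhangs below 3 prevent full-site integration.
3. Incubate the duplex with Cas4 alone, starting from 30 minutes at 18 °C. This is the decisive step, because it lets trimming happen before Cas1 can interfere.
4. Add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin for 30 minutes at 30 °C. Surplus Cas2 promotes full-site products.
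5. In parallel, run a simultaneous mix, a reaction lacking Cas4, and a pre-trimmed substrate without Cas4. These test the order, the need for trimming and the integrase, respectively.
6. Quench with EDTA and proteinase K, then run denaturing PAGE. The hairpin distinguishes half-site from full-site joining.
7. Assay Cas4 cleavage with and without Cas1 to tell inhibition from dead enzyme. Include a catalytic mutant to expose contaminating nucleases.
8. Sequence the junctions before reporting PAM removal or orientation, as band size proves neither.

These starting conditions rest on qualitative evidence from Francisella proteins alone. Do not count on manganese, 37 °C or plasmid targets to rescue a simultaneous mix, as they are untested. If staging proves awkward, try co-expressing and co-purifying all three proteins.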